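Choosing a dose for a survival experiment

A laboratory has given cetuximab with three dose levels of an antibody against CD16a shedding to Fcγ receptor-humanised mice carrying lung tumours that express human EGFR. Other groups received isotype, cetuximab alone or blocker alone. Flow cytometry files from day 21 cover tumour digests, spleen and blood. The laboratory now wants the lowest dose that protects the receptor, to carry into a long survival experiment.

Build the dose-response curve from blood NK cells. Cetuximab lowers their CD16a and a working blocker prevents that loss. Tumour NK cells and macrophages can show lower CD16a under a combination that inhibits growth, so ranking doses on them could discard an effective one. The probable, though unproven, reason is that synthesis and internalisation also set surface levels, and may respond to receptor engagement and TGF-β within tumours. Blood monocytes are no substitute, because they may have no loss to rescue.

1. Check that each group has about 7–10 mice, and that anticoagulated blood was lysed and stained promptly in the cold.
2. Confirm that the anti-human CD16 clone does not compete with the blocker. Competition would make higher doses look worse.
3. Gate live CD45⁺CD3⁻NK1.1⁺ singlets and exclude myeloid cells. Never use CD16 to define NK cells.
4. Set positivity with a fluorescence-minus-one control, and calculate 100 × CD16a⁺ NK cells / all NK cells for each mouse.
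5. Verify that cetuximab alone lowers this percentage relative to isotype. Without a loss, these data cannot rank doses by rescue.
6. Subtract the cetuximab-alone mean from the mean at each combination dose, and plot the differences with confidence intervals.
7. Choose the lowest dose that meets a rescue limit set from pilot estimates of both loss and rescue.

If the curve is unclear, stimulate NK cells with PMA and check that the blocker both preserves surface CD16a and reduces soluble CD16a. Cells expressing non-cleavable CD16a will reveal whether the blocker itself slightly lowers staining.

The chosen dose is one that protects circulating NK cells, and its survival benefit remains to be tested. Evidence for the contrast between blood and tumour is confined to one blocker, model and time point, so repeat the control comparison whenever the model or partner antibody changes.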